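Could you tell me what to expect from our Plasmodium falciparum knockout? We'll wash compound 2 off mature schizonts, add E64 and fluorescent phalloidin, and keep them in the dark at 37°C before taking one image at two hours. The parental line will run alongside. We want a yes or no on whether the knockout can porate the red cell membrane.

Light damage is the usual fear, but a single final image removes it. More interesting is that you're observing cells through an additive that acts on them, which can distort a rate. Bacteria given excess unlabelled metal to reveal export of a tracer can release it more slowly, possibly through overload.

E64 can similarly make vacuole rupture and poration take about twice as long. Findings vary between labs, so anyone timing those events should check for a delay and take their kinetics without it.

For that to mislead, though, the answer must depend on the clock. You ask only whether poration occurs, which is what an E64 arm is good for, and two hours is well beyond even the delayed schedule. Go ahead as planned. Expect phalloidin to outline the trapped parental cells, and the knockout too if it can porate.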